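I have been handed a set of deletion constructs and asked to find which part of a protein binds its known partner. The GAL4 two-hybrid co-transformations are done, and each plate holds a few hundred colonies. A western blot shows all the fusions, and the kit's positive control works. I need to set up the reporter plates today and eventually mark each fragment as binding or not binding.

My negatives will define the boundaries, so they must be trustworthy. Real binding can register in just 5–20% of colonies, which neither the blot nor the kit control would reveal. At 10%, six picks would miss it about half the time, and pooling would blur it into marginal growth.

I don't know whether this pair behaves that way, so I'll measure the parent's fraction first. I'll plan on 50–100 separate patches per pair, using 100 for decisive negatives, with matching empty-vector controls. I'll record blue, growing patches over viable ones and confirm any excess by retransforming.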